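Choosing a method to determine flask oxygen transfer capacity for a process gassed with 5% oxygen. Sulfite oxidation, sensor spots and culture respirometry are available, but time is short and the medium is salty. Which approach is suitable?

I'd use culture respirometry in your actual medium, since salt lowers oxygen solubility. Run duplicates at your process fill and shaking settings, with excess substrate and a heavy inoculum to reach oxygen limitation quickly. The OTR plateau is your capacity, and a lower plateau in a fuller flask supports that reading. At 5% oxygen, the curve may round off over several hours, so wait until it is flat or you'll underestimate capacity.

If the culture tolerates air, you can measure there and multiply by 5/21, provided it still becomes oxygen limited. Treat that as an upper estimate, because residual dissolved oxygen and headspace oxygen depletion both matter more at 5%.

Sensor spots are better if growth is slow or no clear plateau appears. Measure kLa by gassing out sterile medium, allowing for sensor lag and headspace exchange, and use salt-corrected solubility. I'd skip sulfite, which needs conversion to your medium and mainly suits hardware comparisons.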